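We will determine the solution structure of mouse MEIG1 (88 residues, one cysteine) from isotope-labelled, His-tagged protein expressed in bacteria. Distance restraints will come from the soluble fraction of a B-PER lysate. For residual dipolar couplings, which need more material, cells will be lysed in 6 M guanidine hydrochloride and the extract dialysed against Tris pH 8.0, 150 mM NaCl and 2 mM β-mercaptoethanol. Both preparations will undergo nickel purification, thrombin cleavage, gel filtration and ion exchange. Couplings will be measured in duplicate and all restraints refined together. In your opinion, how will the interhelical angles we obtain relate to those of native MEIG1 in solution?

The interhelical angles should match those of native MEIG1 in solution, within the ordinary uncertainty of an NMR structure. For well-defined helices with good coupling coverage, that is roughly five to ten degrees.

The point that deserves a thought is that the couplings, which largely set the helix orientations, come from protein that has been unfolded in guanidine, while the distances come from protein that has not. For this to bias the angles, the refolded material would have to settle into a different fold that stayed soluble and persisted through purification and days of data collection. That is unlikely here. An 88-residue chain is about the size of a single small domain, and such domains usually refold readily when denaturant is removed. A single cysteine cannot form a wrong internal disulfide, and β-mercaptoethanol discourages disulfide-linked dimers. Any aggregate would precipitate during dialysis or separate on gel filtration, which costs yield but leaves the remaining monomer unaffected.

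A different fold would also be hard to overlook. The couplings are read from amide peaks whose positions are very sensitive to conformation, and these must be matched to the assignments from the soluble preparation. Rearranged helices would move many peaks, so the problem would be apparent before any coupling entered the calculation.

The two kinds of restraint complement each other well. Distance restraints establish the fold and the contacts between helices, but they are short in range and leave some freedom in tilt. Couplings report bond directions in a common molecular frame and tighten that tilt, while the distances resolve the orientational ambiguities that couplings leave on their own. The duplicate measurements supply an error estimate for weighting them.

Refining the two data sets together is therefore sound, and should give more accurate native angles than the distance restraints alone.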